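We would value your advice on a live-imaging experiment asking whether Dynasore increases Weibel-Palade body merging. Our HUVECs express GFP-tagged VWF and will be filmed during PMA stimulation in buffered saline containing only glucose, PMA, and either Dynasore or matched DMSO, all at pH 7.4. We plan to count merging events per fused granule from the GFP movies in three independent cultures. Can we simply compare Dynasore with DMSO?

Your events come from fluorescence carried by the cargo itself, recorded as granules open and join. Extra controls become necessary when anti-VWF bathes secreting cells, since in PMA-stimulated HUVECs it combines with cytochalasin E to produce contacts that the drug alone does not. Your saline contains no antibody, so that problem cannot arise, and there is no labelling step to move. Code the movies, apply one definition of merging throughout, and treat each culture as a replicate. Compare Dynasore directly with DMSO as you planned.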